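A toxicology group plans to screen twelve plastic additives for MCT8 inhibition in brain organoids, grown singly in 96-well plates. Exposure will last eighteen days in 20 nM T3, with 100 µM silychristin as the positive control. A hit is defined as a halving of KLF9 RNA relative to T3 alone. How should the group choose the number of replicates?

A power calculation takes for granted that the endpoint moves as intended. This endpoint lies several steps beyond the process being tested, and its direction has been assumed. Where a response combines uptake, breakdown and gene regulation, blocking one step need not reduce it, and replication cannot repair a wrong expectation.

Here the step is T3 transport and the response is KLF9. Two to three weeks of silychristin with T3 can push this transcript above T3 alone, as can the deiodinase inhibitor iopanoic acid. The reason is unknown, and the evidence comes from one laboratory using high doses, but these are the conditions planned. The screen would be liable to reject its own positive control, along with any additive that behaved like it.

Lower expression must therefore be dropped as the definition of a hit, and the calculation based on reduced T3 depletion. Run pilot batches with vehicle, T3 alone, T3 with silychristin, T3 with 30 µM iopanoic acid, and organoid-free T3 wells. Assay medium by ELISA at a fixed time, 48–72 hours after the last complete change. Depletion is 1 − (T3 with organoids / T3 without), and should fall from roughly 80% to about half that with silychristin. Set replicate numbers and cutoffs from each line's pilot variation, reserving six to ten organoids per pool for LC-MS/MS of hits, where the balance of 3,3′-T2 and 3′-T1 helps separate transport from deiodinase inhibition.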